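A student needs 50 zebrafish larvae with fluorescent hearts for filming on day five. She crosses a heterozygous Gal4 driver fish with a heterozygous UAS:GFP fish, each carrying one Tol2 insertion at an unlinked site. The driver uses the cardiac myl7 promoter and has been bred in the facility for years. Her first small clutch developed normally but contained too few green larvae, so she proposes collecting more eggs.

1. When would collecting more eggs fail to fix a Gal4 shortage?

It fails when the driver kills nearly every expressing embryo, as ubiquitous, Tol2-integrated Gal4-VPR can. The driver or its expression must then change.

2. Does that apply to this cross?

It does not, because her established driver is confined to the heart. Ordinary inheritance explains the shortage, since only a quarter of offspring receive both transgenes.

3. How many should she collect?

Dividing 50 by 0.25 gives 200 fertilized eggs. She should keep her lines and collect about 250 to cover routine losses.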